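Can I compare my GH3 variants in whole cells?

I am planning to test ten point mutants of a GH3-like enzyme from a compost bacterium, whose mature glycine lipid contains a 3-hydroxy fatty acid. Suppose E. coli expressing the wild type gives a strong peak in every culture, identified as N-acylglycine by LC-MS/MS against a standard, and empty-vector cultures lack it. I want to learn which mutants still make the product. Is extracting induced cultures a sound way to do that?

Yes, use the cultures.

There is a circumstance in which this sort of screen misleads. A GH3-like enzyme that uses free fatty acids can make nothing detectable in living E. coli despite being active in lysate given fatty acid, amino acid, ATP and Mg²⁺. The example is Singulisphaera OlsH, although its failure in cells is thinly documented and the reason is unsettled. A candidate that is blank in cells therefore deserves lysate tests with both palmitate and the expected hydroxy acid.

Your wild type gives an identified product that the control lacks. The host evidently supplies usable substrates, and your extraction and instrument can detect the result. You can proceed normally.

1. Put the wild type, the ten mutants and the empty vector into the same host strain. Start three independent cultures of each.
2. Grow and induce them together, using the conditions that give the wild-type peak. Include the wild type and empty vector in every batch.
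3. Harvest equal amounts of cells at the same time after induction. Save a portion of each for protein analysis.
4. Add the same amount of a suitable internal standard to every pellet, and extract them all by your existing procedure.
5. Run the extracts in random order with solvent blanks. Identify the product by retention time and fragmentation against your standard.
6. Divide each product peak area by the internal standard area, and compare it with the wild type from that batch.
7. Check soluble protein in the saved portions, since a mutant can lose its peak simply by expressing or folding poorly.

Report the values as product accumulated in E. coli, since they are not kinetic constants and do not establish the natural substrate. Score any mutant with the identified peak above background as still active, and go ahead with the whole-cell screen.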